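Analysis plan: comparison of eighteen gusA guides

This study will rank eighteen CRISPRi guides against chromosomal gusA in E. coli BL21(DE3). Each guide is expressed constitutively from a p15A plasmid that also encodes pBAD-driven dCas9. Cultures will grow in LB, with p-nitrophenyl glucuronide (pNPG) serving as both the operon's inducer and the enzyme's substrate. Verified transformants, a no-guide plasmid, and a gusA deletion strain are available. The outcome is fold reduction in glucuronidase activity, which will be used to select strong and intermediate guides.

The primary condition will contain no arabinose. The customary 0.2% suppresses GusA activity on its own, probably by catabolite repression, and can make poor guides appear effective. A sugar-matched control would expose this effect without recovering the range needed for ranking. Uninduced pBAD can supply enough dCas9 for roughly 100-fold knockdown.

1. We will pilot three guides targeting the non-template strand within about 500 bases of the start codon. Controls will be the deletion strain and the no-guide strain with and without pNPG.
2. Overnight cultures will be diluted 1:50 into selective LB with 1 mM pNPG and no added sugar, then grown for three hours at 37°C. We will avoid 2–5 mM pNPG, which slows growth.
3. Cells will be washed free of yellow product, measured at OD600, and permeabilized with SDS and chloroform. Permeabilization matters because these guides also repress the downstream transporter.
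4. Reactions will contain 20 µL of cells and 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5. We will record A405 every minute at 37°C.
5. Units will be 1000 × linear absorbance change per minute / (0.02 mL × OD600). Fold knockdown will be the units of the pNPG-induced no-guide control divided by those of the guide strain.
6. If pNPG raises control activity about 100-fold and good guides return it toward baseline, all eighteen will be screened without arabinose.
7. Only if every pilot guide is weak will we titrate arabinose upward from very low doses. No harmless dose is established, so each must be shown to preserve control activity. Expressing dCas9 from the gusA promoter is the alternative.

A faint dCas9 Western band will not count as grounds for induction. Because leakiness varies, any change of plasmid, strain, or medium will require a new pilot.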